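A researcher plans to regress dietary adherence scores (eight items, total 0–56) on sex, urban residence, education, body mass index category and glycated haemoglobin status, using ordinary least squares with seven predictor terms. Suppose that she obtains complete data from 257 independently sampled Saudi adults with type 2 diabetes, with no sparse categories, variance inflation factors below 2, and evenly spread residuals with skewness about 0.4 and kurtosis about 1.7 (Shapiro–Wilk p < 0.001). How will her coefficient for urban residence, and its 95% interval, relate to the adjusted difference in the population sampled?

The urban coefficient responds to the difference in mean adherence between urban and other residents after adjustment for the remaining predictors. Its unbiasedness does not require normal residuals, so the Shapiro–Wilk result matters only if the departure distorts the coefficient's sampling distribution.

That would take severe skew, heavy tails or a few highly influential observations. Here skewness is mild, and kurtosis of 1.7 means light tails, or only moderately heavy ones if it denotes excess kurtosis. With 257 independent adults, no sparse categories and 249 residual degrees of freedom, the coefficient will be very nearly normally distributed. If no urban difference existed, this residual shape would not create one, and the interval would exclude zero about 5% of the time.

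The bounded score could also compress differences through a floor or ceiling, but evenly spread residuals and mild skew give little sign of that.

Her coefficient should therefore be an essentially unbiased estimate of the adjusted population difference in score points. The usual interval, the estimate plus or minus about 1.97 standard errors, will contain that difference in close to 95% of such samples. No transformation is needed, and the result describes an adjusted association, which need not be causal.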